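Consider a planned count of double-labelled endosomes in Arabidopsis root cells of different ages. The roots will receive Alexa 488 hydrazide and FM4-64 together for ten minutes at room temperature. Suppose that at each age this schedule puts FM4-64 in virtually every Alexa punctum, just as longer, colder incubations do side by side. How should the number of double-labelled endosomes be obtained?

Let A be the number of Alexa-positive endosomes and p the fraction with detectable FM4-64. The double-labelled count is D = pA, so it misses (1 − p)A of them. In Chara internodes, a short warm pulse gives p below 0.6, which is why those cells are loaded for 45 minutes on ice and then chased warm. In these roots, p is already close to 1 under either treatment. Hence D is nearly A, and chilling has no shortfall to recover. Keep the ten minute pulse and count the two-colour puncta directly.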